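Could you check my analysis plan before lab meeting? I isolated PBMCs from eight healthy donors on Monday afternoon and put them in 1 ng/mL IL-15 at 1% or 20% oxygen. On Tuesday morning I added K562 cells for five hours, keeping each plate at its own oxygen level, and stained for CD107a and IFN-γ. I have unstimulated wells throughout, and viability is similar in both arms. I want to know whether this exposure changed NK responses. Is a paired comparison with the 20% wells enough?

Yes, the paired comparison is appropriate.

The 20% wells become a misleading reference when PBMCs spend about a week in low-dose IL-15. Normoxic NK cells divide and lose cytokine output over that time, while hypoxic cells barely divide, so the IFN-γ difference can reverse. Your cultures ran from Monday afternoon to Tuesday morning. Resting blood NK cells do not get through rounds of division overnight, so your control cannot have declined in that way.

Gate on live, single CD3-negative, CD56-positive cells. For each donor and marker, subtract the unstimulated percentage from the K562-stimulated percentage at the same oxygen level. Divide the net response at 1% by the net response at 20%. Plot both arms with each donor's points joined, and report the mean paired difference with its confidence interval and a paired test.

Read the result as it stands, with a ratio below 1 indicating a weaker response after overnight hypoxia. You need no division tracking or additional harvest to answer this question. Describe your findings as degranulation and cytokine production, since those are what you measured.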